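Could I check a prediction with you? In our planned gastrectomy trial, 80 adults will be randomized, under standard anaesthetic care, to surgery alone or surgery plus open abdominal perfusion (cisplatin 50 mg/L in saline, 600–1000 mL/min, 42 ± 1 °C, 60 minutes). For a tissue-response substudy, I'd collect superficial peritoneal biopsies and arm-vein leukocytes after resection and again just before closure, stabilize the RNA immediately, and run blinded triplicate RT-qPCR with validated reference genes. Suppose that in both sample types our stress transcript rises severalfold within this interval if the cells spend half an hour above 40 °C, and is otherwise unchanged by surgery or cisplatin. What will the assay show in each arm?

Let's start with where a rule like half an hour above 40 °C comes from: cells in a dish, which all take on the bath temperature. A patient has circulating blood that carries heat away, so we need the temperature history of each sample.

At the peritoneum, blood flow cools the deeper tissue, but the surface is directly washed by rapidly renewed fluid at about 42 °C. Conduction across a millimetre takes roughly ten seconds, so we expect the superficial layer to sit around 40.5 to 42 °C for most of the hour. Thick biopsies would dilute the response, but superficial ones from well-bathed sites should retain it.

Could the heat carried away push the whole circulation above 40 °C? Suppose the patient absorbs roughly 50 to 120 watts. Over an hour, that is about 180 to 430 kJ, against a body heat capacity near 250 kJ per degree, giving a rise of around 1 to 2 °C. From an anaesthetized starting point near 36 to 36.5 °C, we reach roughly 37 to 38.5 °C. We would need nearly 4 °C, and the anaesthetist would be cooling the patient well before that. Leukocytes crossing the hot surface spend only seconds there per pass, far short of half an hour.

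So we expect a severalfold rise in the peritoneal biopsies of the perfusion arm, with essentially no change in that arm's leukocytes. With surgery alone, both sample types should stay at baseline.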